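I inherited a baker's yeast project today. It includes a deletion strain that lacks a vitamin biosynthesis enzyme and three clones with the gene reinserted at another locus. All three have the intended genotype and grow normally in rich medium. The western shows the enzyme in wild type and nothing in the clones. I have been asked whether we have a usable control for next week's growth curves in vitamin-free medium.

A quick "no" could throw away three working controls. Cells may need far less enzyme than my antibody can see, and the wild-type band proves only that wild-type amounts are visible. Full growth remains plausible, so I will keep all three on the strength of their genotypes.

I don't know this enzyme's minimum, so I will grow them beside both controls without the vitamin in three independent experiments. Using fold changes at a preset time, I will calculate (clone − mutant)/(wild type − mutant). Values consistently near one mean rescue, whatever the western shows.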